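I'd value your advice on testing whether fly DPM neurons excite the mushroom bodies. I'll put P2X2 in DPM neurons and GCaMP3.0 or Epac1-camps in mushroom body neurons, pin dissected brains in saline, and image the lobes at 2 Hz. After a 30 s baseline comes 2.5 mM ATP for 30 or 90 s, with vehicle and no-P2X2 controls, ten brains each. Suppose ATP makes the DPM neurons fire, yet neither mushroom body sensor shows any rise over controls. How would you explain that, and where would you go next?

The signal has to pass from ATP to DPM firing, then through transmitter release and mushroom body receptors to calcium or cAMP, and finally to fluorescence. Firing is given, so the question is where the rest could go.

One possibility is that excitation occurs but the preparation cannot report it. GCaMP3.0 misses sparse spikes, and averaging a whole lobe dilutes local responses. However, Kenyon cells in dissected brains generally give clear calcium responses to cholinergic agonists and cAMP responses to dopamine or forskolin. DPM neurons innervate the lobes extensively, and 30 to 90 seconds of drive is easily sampled at 2 Hz. To be hidden from both sensors, excitation would have to be weak or very local. General unresponsiveness is unlikely, and agonists applied at the end of a recording can confirm this.

The more consequential branch comes at the receptors. DPM neurons contain GABA and serotonin. GABA can open chloride channels, while GABA-B and 5-HT1 receptors can suppress calcium entry or cAMP production. In a quiet explant, both sensors already sit near their resting floor, so even strong inhibition could leave flat traces. The absence of a rise therefore does not imply the absence of a connection.

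The best reading is that DPM neurons provide no substantial excitation under these conditions and are probably inhibitory. The next step is to express SuperClomeleon in the mushroom bodies and repeat the stimulation, retaining the vehicle and no-P2X2 controls. A fall in the yellow/cyan ratio that picrotoxin reduces would support chloride-mediated inhibition. A complementary test is to evoke a submaximal calcium response with a cholinergic agonist and ask whether DPM activation reduces it. Knocking down GABA or serotonin synthesis in DPM neurons would then help identify the transmitter responsible.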